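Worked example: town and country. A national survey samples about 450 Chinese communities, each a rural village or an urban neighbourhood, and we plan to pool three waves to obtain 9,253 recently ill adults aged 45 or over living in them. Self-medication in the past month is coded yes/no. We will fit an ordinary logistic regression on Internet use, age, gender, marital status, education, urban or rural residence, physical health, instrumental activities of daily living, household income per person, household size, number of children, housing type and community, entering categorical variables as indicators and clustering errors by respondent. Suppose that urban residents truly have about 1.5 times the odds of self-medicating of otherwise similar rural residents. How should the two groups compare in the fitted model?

Imagine that the model converges and the standard errors look respectable, yet the urban odds ratio comes out at 0.4 or 6. Working backwards, we should ask which comparison produced that number. To estimate residence while holding community fixed, the model needs urban and rural residents within the same community. Your design has none, because each community is either a village or an urban neighbourhood.

The urban indicator is therefore exactly the sum of the indicators for the urban communities. You could add any amount to its coefficient, subtract that amount from every urban community's coefficient, and leave all fitted probabilities unchanged. Pooling waves and clustering errors cannot resolve this. Only residence varying within a community, through reclassification or a different definition such as hukou, would break the dependence, and the estimate would then rest on those cases.

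This is certain under the coding you describe, but easy to miss. Software may omit residence, or it may keep residence and drop one extra community among roughly 450. In the latter case, the coefficient labelled urban compares one reference neighbourhood with one reference village. With about 20 observations per community, that contrast is very noisy and could point either way. Changing the reference communities would change it without altering the fit.

So you should not expect an odds ratio of 1.5: this model cannot identify the urban-rural difference, which is absorbed by the community terms. To estimate it, remove the community indicators and cluster by community, or use random intercepts for community and respondent. You should then see higher urban odds, around 1.5 if the remaining adjustment is adequate, with the population-averaged estimate somewhat nearer 1 than the conditional one. You can keep community indicators in a separate model for Internet use, which does vary within communities, but report no residence effect from it.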